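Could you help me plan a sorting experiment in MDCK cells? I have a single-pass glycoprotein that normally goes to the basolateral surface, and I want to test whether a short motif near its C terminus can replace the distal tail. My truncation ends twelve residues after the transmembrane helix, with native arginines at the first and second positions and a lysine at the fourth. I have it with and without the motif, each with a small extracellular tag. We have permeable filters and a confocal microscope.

Your two constructs are suitable for a direct comparison. Tail truncations can mislead when the cut removes the basic residues next to the helix, because the protein may then stay in the endoplasmic reticulum (ER) whatever motif it carries. Yours keeps those arginines and the lysine, so you can run the standard sorting assay without rebuilding the junction.

1. Include the full-length protein as a positive reference. Also make a version with the motif's key residues mutated, which controls for the added length.
2. Grow the cells on filters until they are polarized, and confirm tight monolayers by electrical resistance or tracer leakage. Aim for similar, modest expression, since overexpression can saturate sorting.
3. Stain the tag on chilled, intact cells from both sides of the filter. Fix the cells and counterstain a tight junction marker. Permeabilize parallel filters to see the total protein.
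4. Collect confocal stacks with identical, nonsaturating settings, and use the junctions to separate apical from basolateral membrane.
5. Subtract background and calculate basolateral signal divided by the sum of apical and basolateral signal. Average the cells within each independent culture, and use those averages as your replicates.
6. Check ER exit by digesting lysates with endoglycosidase H, alongside undigested and PNGase F controls. A resistant band shows that the protein has reached the Golgi.
7. Compare the motif construct with the plain truncation and the mutated version.

If only the intact motif shifts the protein toward the full-length distribution, conclude that it is sufficient for basolateral sorting in this backbone. If all three reach the surface without a basolateral preference, it is not sufficient here. If the plain truncation is already basolateral, you need a backbone without that sorting information. Should any construct remain in the ER, look into folding or other export defects before interpreting its polarity.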